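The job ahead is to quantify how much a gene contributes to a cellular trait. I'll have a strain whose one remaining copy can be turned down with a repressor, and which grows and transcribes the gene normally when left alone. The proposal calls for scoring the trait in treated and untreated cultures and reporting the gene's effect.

I should score the trait in the wild-type parent and a native-promoter add-back alongside this strain, all with and without repressor. Normal growth and transcription can conceal partial loss of function, making the within-strain difference too small. That is known from just one essential Candida albicans gene, so my own untreated scores must decide.

If they match wild type, I'll keep that control. If they differ without rescue by the add-back, I'll recheck the strain and constructs. If they're rescued, I'll attribute the gap to the gene and express both conditions against wild type.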